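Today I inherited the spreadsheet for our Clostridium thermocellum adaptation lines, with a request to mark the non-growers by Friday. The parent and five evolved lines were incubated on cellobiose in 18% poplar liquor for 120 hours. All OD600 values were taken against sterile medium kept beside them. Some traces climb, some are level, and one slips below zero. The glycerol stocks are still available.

The negative value makes me pause, because that culture passed more light than medium with no cells. Both parent and adapted strains can lighten this liquor, so my level traces could be growth cancelled by fading. I can trust the strong rises, but I will mark the rest "no net OD increase, growth unresolved."

I need to rerun those lines in replicate, with liquor-free inoculum controls. From time zero onward, I will read every sample against water, spin it, and promptly read its supernatant at the same dilution and path length. Whole culture minus supernatant gives me cell OD. I cannot share one correction among lines, since each may remove a different amount of color. Sterile medium gets the same handling to catch precipitates.

I will call growth when cell OD rises beyond replicate scatter. I have no good figure for the fading, and the subtraction is untested in our medium, so I will check it against washed-pellet protein. Lines that stay flat by both measures get "no growth detected within 120 hours."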